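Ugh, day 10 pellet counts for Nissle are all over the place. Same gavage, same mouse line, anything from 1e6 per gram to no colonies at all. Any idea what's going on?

My best bet is ordinary colonization resistance. In conventional mice with an intact microbiota, Nissle often washes out or hangs on at low levels, and small differences in resident E. coli decide which. Sort your counts by cage first. If cagemates agree, suspect the microbiota, especially if vendors or shipments differ. Plating pellets from undosed mice on plain MacConkey will show whether they carry competitors.

If you need steady colonization, use a streptomycin-resistant Nissle and give 5 g/L streptomycin in the drinking water, starting a day or two before a gavage of 1e8 to 1e9 CFU. Keeping it on gives the most consistent counts, while a single 20 mg oral dose 24 hours beforehand disturbs things for less time but allows more drift. If antibiotics would spoil the experiment, dose daily or every other day and mix bedding between cages beforehand.

The next suspect is marker loss, if you select on a plasmid. Nissle can still be there but invisible on your plates. Plate the same homogenate on MacConkey with and without antibiotic, and check colonies from the plain plate by Nissle-specific PCR. Positives that have lost resistance mean you need a chromosomal marker.

Sampling could also be widening the spread. A 20 mg pellet in 1 mL, with 100 µL plated, gives a detection limit of 500 CFU per gram, and spotting 10 µL makes that 5,000. Collect two fresh pellets per mouse, weigh them, homogenize thoroughly and plate within a couple of hours, including some undiluted. Overnight enrichment in selective broth will tell you whether the blanks are just very low. Mice with blank pellets may still carry it, so if that matters, plate small intestinal, cecal and colonic contents separately at the endpoint.

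Next time, back-plate the inoculum and sample on days 1, 3, 7 and 10. Scatter on day 1 points to dosing or transit, whereas an even start that fans out points to competition or marker loss. Spread each group over at least three cages, since mice reseed each other by eating feces.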